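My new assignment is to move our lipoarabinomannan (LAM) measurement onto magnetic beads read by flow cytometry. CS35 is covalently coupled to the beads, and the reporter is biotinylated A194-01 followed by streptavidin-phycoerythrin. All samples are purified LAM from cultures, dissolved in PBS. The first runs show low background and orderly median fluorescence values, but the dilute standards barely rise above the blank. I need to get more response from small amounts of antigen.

I could raise the detector gain, but that would create no additional binding sites. Both antibodies recognize arabinan ends, and in native LAM something like a third or more of those can bear succinate. The esters probably obstruct recognition whether the antibody sits on a well or a bead. My first move is therefore mild alkaline deacylation, which leaves the sugar linkages intact.

It also takes the fatty acids off the anchor. That would worry me if LAM had to stick to bare plastic, but my beads catch its glycan. In plate sandwiches, saturation should need about 8- to 10-fold less antigen. Beads are an extrapolation, and aggregate dispersal may contribute, so I will measure the benefit myself.

1. I will divide the stock and mix one part 1:1 with 0.5 N NaOH at 37 °C. Two hours is only a customary starting time, so I will sample at 30, 60 and 120 minutes and keep the earliest with the complete effect.
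2. I will stop the reaction with equimolar acid and desalt. The reference part gets acid and base already combined, then the same handling. A carbohydrate assay will let me equalize what I recover.
3. I will block the beads with 1% BSA and prepare doubling dilutions in PBS from about 12.5 ng/mL, with three or four extra low points for treated LAM. I will extend the range until both ends flatten.
4. After 90 minutes of mixing at room temperature, I will add detector at an initial 250 ng/mL and then the fluorescent streptavidin, washing before each addition and before reading.
5. I will divide the reference EC50 by the treated EC50. Each detection limit comes separately from the blank mean plus three standard deviations, since it need not improve equally.

If the curves overlap, I will recheck recovery and, given enough material, look for disappearance of succinate at 2.4–2.6 ppm by proton NMR. None of this would establish a benefit in urine or serum.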